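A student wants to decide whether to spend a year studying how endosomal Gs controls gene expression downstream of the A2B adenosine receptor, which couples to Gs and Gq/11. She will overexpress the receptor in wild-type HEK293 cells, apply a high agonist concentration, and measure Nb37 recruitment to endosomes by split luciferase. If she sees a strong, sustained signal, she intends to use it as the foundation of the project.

Would a strong signal justify the project?

It would not be enough. Nb37 can report a Gq/11-dependent signal, and in this system inhibiting Gq/11 removes most or all of the A2B receptor's endosomal response. She could build her project around the wrong G protein.

How should she estimate endosomal Gs?

She should pretreat with 1 µM YM-254890 for 30 minutes at 37 °C, maintain it during the read, and run 0.1% DMSO in parallel. A known Gq/11 response will confirm inhibition. After normalising to baseline and subtracting vehicle, she should drop the first 60 seconds after agonist, when plasma membrane signal can bleed through. The response remaining with inhibitor is her Gs estimate, and she should report both traces.

If little remains, should she abandon the idea?

She needs one more test, because the inhibitor also removes any real influence of Gq/11 on Gs. She should repeat the pair in Gαs/olf knockout cells. If the inhibitor-sensitive signal is lost, that points to crosstalk worth pursuing. If it survives, it is independent of Gs, and she should not base a Gs project on it.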